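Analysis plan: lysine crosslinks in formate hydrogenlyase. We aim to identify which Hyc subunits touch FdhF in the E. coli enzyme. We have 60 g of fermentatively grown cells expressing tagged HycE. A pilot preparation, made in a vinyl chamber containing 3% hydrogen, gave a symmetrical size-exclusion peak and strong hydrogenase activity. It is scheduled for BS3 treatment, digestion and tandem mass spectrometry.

A quick search of the pilot would probably find no FdhF crosslinks and mistake a missing protein for missing contacts. Purification under hydrogen preserves activity while losing nearly all FdhF. We will therefore lyse, purify and crosslink in air, using HEPES buffer. Because this behavior is documented by only one laboratory, we will verify co-eluting FdhF by gel and mass spectrometry before using the remaining cells. Substoichiometric recovery is acceptable. Links to HycB and HycF will be attributed to the air-exposed complex, with caution near the oxygen-damaged [NiFe] site and membrane junction.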